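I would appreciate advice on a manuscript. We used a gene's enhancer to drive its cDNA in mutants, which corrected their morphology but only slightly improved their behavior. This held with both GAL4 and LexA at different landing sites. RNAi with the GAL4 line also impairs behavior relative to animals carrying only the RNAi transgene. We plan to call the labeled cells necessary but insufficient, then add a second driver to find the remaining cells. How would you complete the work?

Both halves of that claim could come from the driver. A fragment of the gene's own enhancer can impair behavior while sparing morphology, making knockdown look stronger and rescue weaker. Moving it into LexA preserves the possible cause.

Start by assaying each driver without cDNA or RNAi in animals with normal gene function. Match the rescue copy number and use driverless controls of the same background. If both drivers impair behavior, suspect their common fragment, and reassess your rescue and knockdown against those driver-only baselines.

In that event, replace the driver. Adding a second would leave the interference in place, as would any intersection or subtraction retaining the fragment. Select an enhancer from an unrelated locus, verify its overlap with the gene-expressing candidate cells, and show that it is harmless alone. Reuse your existing effectors. If rescue is now complete and RNAi reproduces the defect, you need not invoke cells beyond the new pattern.

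Nobody knows how common this artifact is. Normal driver-only behavior would make your proposed search reasonable.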